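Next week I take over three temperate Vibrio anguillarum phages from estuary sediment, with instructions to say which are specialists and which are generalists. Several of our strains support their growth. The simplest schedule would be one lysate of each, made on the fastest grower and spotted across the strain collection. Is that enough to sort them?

A lone lysate could give me a false specialist. The spot range of such phages can expand severalfold with a different propagation strain, probably through a non-genetic change to the particles. Matching restriction-modification annotations in the hosts don't rule this out.

I need each phage plaque-purified and grown on two strains, with all six lysates spotted at the same titre and scored independently. Dilutions will separate plaque formation from simple inhibition. I'll book the additional cultures and attach any "specialist" label to a named stock and its host.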